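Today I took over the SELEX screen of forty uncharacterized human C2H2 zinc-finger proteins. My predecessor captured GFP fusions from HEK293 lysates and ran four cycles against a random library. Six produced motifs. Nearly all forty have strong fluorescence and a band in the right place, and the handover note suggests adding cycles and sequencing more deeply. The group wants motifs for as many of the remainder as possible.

Before buying more reads, I should change the protein source. A yield this low is ordinary for zinc-finger arrays from lysate. The green signal and bands tell me that expression happened, but productive and unproductive samples look much alike on both checks.

I will remake the missing proteins in wheat germ extract, where something like half of an untested set can be expected to work. My leftovers may do less well, and some may have no sequence preference. E. coli translation offers the worst odds.

The inserts go into an SP6 vector as N-terminal eGFP fusions. For every selection and cycle, I need 5 µL of coupled reaction and 1 µL of anti-GFP-loaded protein G slurry. After BSA blocking, an hour of capture and washing, the library binds for an hour with zinc and about 140 mM KCl at pH 7.

Nobody knows why the plant extract helps, and the margin is uncertain. I will run some old constructs in lysate alongside, including the six successes, and see which source delivers more repeatable motifs.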